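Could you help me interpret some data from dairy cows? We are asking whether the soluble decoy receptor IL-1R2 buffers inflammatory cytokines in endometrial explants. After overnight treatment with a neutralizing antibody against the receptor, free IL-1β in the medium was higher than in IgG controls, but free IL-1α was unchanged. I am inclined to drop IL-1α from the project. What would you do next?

A flat reading can arise because little cytokine was bound, or because your antibody left it bound. Releasing IL-1β does not guarantee releasing IL-1α, even from an overlapping site.

Preload immobilized IL-1R2 with each cytokine separately. Then add antibody at your explant dose, or isotype IgG, for about six hours, keeping the cytokine concentration constant. Wash, detect retained cytokine, subtract background, and calculate displacement as 1 − (antibody signal / isotype signal). Unless IL-1α comes off, your result cannot justify dropping it, so measure its complexes or deplete the receptor.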